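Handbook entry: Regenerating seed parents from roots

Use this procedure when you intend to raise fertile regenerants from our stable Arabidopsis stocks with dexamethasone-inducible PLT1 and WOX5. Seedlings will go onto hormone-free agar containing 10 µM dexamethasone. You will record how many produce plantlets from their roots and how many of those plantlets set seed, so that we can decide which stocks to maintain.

Inducer throughout the agar causes trouble in stable tomato lines, where globular structures form in masses and then arrest. Getting plants there calls for local delivery in alginate beads. These stocks are Arabidopsis, whose roots regenerate fertile plants under continuous exposure, so ordinary plates are appropriate.

1. Germinate surface-sterilized seed without inducer, so that each seedling has a root before treatment.
2. Add dexamethasone to 10 µM to cooled, molten, hormone-free medium. Mix well to give every seedling the same dose.
3. Pour solvent-only plates too, since these show what the roots do without induction.
4. Transfer seedlings of equal age to several plates of each kind, laying the roots against the agar for good contact.
5. Inspect weekly and note which seedlings form plantlets. A five- to seven-day pulse also works, but continuous exposure saves a transfer.
6. Grow the plantlets on, pot them and record seed set, because fertility is the goal.

Use the 10 µM plates for all of these stocks.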